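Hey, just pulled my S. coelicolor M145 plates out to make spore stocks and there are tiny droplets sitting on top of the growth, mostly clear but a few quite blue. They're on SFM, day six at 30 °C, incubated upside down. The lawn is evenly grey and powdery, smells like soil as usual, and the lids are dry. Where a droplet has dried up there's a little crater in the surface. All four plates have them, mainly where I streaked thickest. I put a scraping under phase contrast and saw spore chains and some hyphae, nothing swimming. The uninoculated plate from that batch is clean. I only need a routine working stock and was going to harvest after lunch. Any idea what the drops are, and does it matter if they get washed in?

Those are normal exudate droplets, and it's fine to wash them in. They often form on dense, well-developed lawns, beading up on the water-repellent aerial growth and leaving craters as they dry. The blue is actinorhodin, M145's own pigmented antibiotic. A grey, powdery lawn with spore chains is ready, so go ahead after lunch.

1. Add 3 to 5 mL of sterile water per plate and gently rub the spores loose with a cotton bud or loop, avoiding the agar.
2. Pool the suspension and vortex hard for about a minute to break up the chains.
3. Filter through sterile cotton wool in a syringe to remove mycelium and agar.
4. Spin at about 2,000 to 3,000 × g for ten minutes and remove the supernatant promptly, as the pellet can be loose. Most of the exudate goes with it, and any remaining blue tint is harmless.
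5. Resuspend in 1 to 2 mL of sterile 20% glycerol and freeze in small aliquots at −20 °C for working use, with a backup at −80 °C.

Add the water slowly, since dry spores puff up easily. If they just float and refuse to wet, 0.01% Tween 80 helps. Titre an aliquot after freezing so that the count reflects what you'll actually be using.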